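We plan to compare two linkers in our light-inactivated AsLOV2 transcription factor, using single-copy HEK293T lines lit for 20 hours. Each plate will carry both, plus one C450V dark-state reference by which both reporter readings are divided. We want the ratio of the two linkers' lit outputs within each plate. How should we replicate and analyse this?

Variable transfection would be the usual concern, but your single-copy lines avoid it.

You do have a supposedly inert mutant as a baseline, and leftover activity can distort such baselines when a readout accumulates. Overnight, C450V can still switch about twentyfold, which makes Q513L the better first choice for a true dark level. Results are mixed across labs, so check that whenever a conclusion depends on it.

Yours doesn't. However far C450V falls, it divides both readings by the same number and cancels from their ratio.

Keep your reference and go ahead. Start with four or five plates on separate days, randomising well positions. Subtract plain-cell background, average replicate wells and calculate one log ratio of the two linkers per plate. Report the mean and its confidence interval, counting plates as your replicates.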